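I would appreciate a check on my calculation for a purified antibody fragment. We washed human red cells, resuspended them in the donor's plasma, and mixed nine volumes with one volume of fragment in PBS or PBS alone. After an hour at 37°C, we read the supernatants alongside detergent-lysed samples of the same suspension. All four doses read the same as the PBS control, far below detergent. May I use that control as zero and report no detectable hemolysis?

Yes, you may. A PBS control can mislead when washed cells sit in protein-free buffer, because the test protein may reduce background lysis and so mask its own activity. Your cells are in plasma, which supplies plenty of protective protein to control and test samples alike, so a separate albumin control is unnecessary.

Calculate percent hemolysis from the absorbances as 100 × (A_fragment − A_PBS) / (A_detergent − A_PBS). Give each dose with its replicate spread, and report no detectable hemolysis in plasma over the concentrations and time tested.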